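Suppression usually leaves a remainder, and a strongly driven system can make that remainder large. In engineered bacteria, genes read by T7 polymerase stay partly active even when extra repressor has no further effect. The cause is uncertain, but the leak rises with promoter strength and polymerase level. How far off something is depends on more than its inhibitor.

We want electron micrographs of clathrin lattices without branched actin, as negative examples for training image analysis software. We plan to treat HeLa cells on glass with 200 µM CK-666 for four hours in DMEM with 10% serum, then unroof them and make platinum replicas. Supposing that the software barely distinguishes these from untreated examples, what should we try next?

Our negative labels rest entirely on an inhibitor. With CK-666 as the repressor and branching by Arp2/3 as the output, a leak would put branches in both image sets, and we would wrongly blame the software.

Cells in 2–10% serum do retain abundant branched actin under this drug. Serum may drive Arp2/3 harder, though it may instead inactivate CK-666. A modeller can add a leak term, whereas we need the branches gone, so change the preparation.

1. Keep attached cells in 0.1% serum for about 18 hours.
2. Apply 200 µM CK-666 for four hours, also in 0.1%.
3. Take positive examples from equally starved cells given 0.2% DMSO, so that the software cannot simply learn starvation.
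4. Unroof in ice-cold buffer and fix at once.
5. Score the micrographs for branched networks by eye, and exclude the occasional survivors from the negative set.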